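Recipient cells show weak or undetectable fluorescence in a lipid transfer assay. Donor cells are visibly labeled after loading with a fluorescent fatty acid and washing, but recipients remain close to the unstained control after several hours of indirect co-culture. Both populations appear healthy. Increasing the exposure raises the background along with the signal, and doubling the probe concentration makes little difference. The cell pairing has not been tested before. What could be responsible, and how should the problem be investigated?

The likeliest cause is that too little label leaves the donors. Fatty acids are quickly stored in droplets, and export is poor without an acceptor. Measure fluorescence in donor medium against a cell-free blank. If it is low, add 0.5% fatty acid-free BSA, extend co-culture to 24 hours and increase the donor number. Serum withdrawal or, in adipocytes, 10 µM forskolin can encourage release.

Next, transfer may be hidden by autofluorescence, which longer exposure cannot fix. Use flow cytometry with unlabeled donor co-cultures as the baseline, or image live in phenol red-free medium. Avoid alcohol fixation and detergents, which extract lipid.

Recipients may also take up or retain little probe. Give them 0.1 to 2 µM directly for 30 to 60 minutes. A weak signal even at the top dose points to uptake or detection, while a bright one shifts attention to donor release. Adding 50 to 100 µM BSA-bound oleate can help trap label in droplets.

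If you use 0.4 µm inserts, they may hold back large vesicles or released droplets. Give recipients fresh 24-hour donor medium, cleared only at 300 g for five minutes with any floating lipid kept, and compare a 0.4 µm filtered portion. Signal lost on filtering suggests a large carrier, provided BSA-bound probe alone passes the filter.

Finally, this pair may need contact or may transfer very little. Run direct co-culture alongside the inserts and conditioned medium, marking recipients with a far-red cytoplasmic dye, and include the final donor wash as a carryover control. If all three formats stay negative while an established donor such as differentiated 3T3-L1 adipocytes works, try carbon-13 fatty acid tracing before ruling out transfer, because the fluorophore can alter handling.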